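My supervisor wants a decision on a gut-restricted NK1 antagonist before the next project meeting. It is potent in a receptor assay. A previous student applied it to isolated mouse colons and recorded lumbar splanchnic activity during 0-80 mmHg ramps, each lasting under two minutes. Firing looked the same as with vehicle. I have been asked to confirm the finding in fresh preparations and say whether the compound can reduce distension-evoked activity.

Repeating those ramps would settle little. They probably end before much substance P is released, so even complete receptor blockade could leave firing intact. A long distension to high pressure should expose a peptide-dependent share of about one third.

I will bathe the tissue in atropine and nifedipine, both at 10 µM, and set the pump to 1 mL/h. Two ramps to just 40 mmHg will establish stability while limiting early release. Separate colons will then receive vehicle, our compound or 10 µM aprepitant, maintained through a single ramp to 120 mmHg. Pilot runs will let me adjust and fix the rate so that this takes around 10 minutes.

I will divide firing above rest by the peak increase in the second mild ramp, multiply by 100, and compare pressure-response curves and areas, checking that compliance is unchanged. If aprepitant does nothing, I cannot call our compound inactive. That control is essential because the approach has little replication, uses pressures beyond the physiological range, and does not separate the effects of duration, rate and pressure.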